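When does a peak's position identify what is in it? Antiviral small interfering RNAs are often counted as all viral sequences 21–23 nucleotides long. With the virus LCMV, other fragments, probably from messenger RNA ends, enter that window and can inflate the count. An extra G at their start gives them away.

In X-ray absorption, certain divalent lanthanide complexes peak at almost the same energy as their trivalent precursors, so intact samples look oxidized. Only the trivalent form has a faint shoulder below the peak. In both cases, two species have one address, and distinguishing them takes another property.

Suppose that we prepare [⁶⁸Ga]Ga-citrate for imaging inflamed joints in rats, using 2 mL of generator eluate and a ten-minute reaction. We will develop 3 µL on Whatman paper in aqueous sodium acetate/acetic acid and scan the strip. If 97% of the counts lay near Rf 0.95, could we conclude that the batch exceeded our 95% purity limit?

That conclusion assigns everything at one position to one compound, so any impurity arriving there would be credited to the product. On paper in this buffer, free gallium can split between Rf 0.2 and 0.95. Like the RNA fragments, its fast portion, probably an acetate complex, falls inside the counting window. The share that moves is unknown, but if it were half, a 94% pure batch would read 97%. Unlike the lanthanide spectrum, the scan offers no known shoulder to exploit, so the separation must change.

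Use silica-impregnated iTLC-SG strips with 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Expect free gallium at Rf 0.1 and product at 0.9. Laboratories' results are mixed, so confirm that eluate alone leaves the product region empty. Then divide product counts by total counts, and measure colloid at the origin of a second iTLC-SG strip developed in acid-citrate-dextrose.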